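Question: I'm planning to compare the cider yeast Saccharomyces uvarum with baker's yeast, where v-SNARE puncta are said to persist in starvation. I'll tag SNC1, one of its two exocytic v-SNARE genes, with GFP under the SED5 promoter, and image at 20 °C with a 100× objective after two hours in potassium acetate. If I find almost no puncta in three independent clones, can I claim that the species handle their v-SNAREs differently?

Best answer: Your comparison uses one family name for two different proteins. Whenever duplicates are treated as a single thing, a difference between the copies can get credited to whatever else differs between the experiments. More clones won't expose this, because they all carry the same choice of copy.

In baker's yeast, the puncta that persist in acetate are seen with GFP-Snc2, which stays bright on an altered trans-Golgi network. GFP-Snc1, at the same low expression, leaves fewer than 5% of cells with any foci. Your supposed result is therefore just what you'd get if the two species were identical, and you could be announcing an evolutionary change that doesn't exist. Since the paralogs' behaviour has no known cause, and the evidence comes from one background and one medium, whether S. uvarum follows suit has to be tested.

Treat Snc1 and Snc2 as separate reporters. Tag each with one N-terminal GFP at its own locus under the SED5 promoter, in both species, and starve them side by side in 2% potassium acetate. Identify the compartment with an integral protein, such as Drs2 carrying three C-terminal mCherry copies, since starvation can dislodge surface-bound Golgi markers. Score the fraction of cells with foci in growth and in starvation before measuring overlap. If S. uvarum keeps Snc2 on Drs2 foci, it retains the compartment as baker's yeast does, and you should continue with Snc2.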